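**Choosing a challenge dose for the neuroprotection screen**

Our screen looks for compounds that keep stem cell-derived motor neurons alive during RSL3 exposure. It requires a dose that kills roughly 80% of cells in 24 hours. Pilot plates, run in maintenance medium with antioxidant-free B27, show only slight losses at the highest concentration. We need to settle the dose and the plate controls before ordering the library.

1. Audit the medium for thiols and antioxidants before raising the dose. β-Mercaptoethanol (BME) can prevent death even from direct GPX4 inhibition, leaving library compounds nothing to rescue.
2. If BME is present, plate one differentiation at equal density for treatment with and without it. Experience differs among laboratories, so we must measure the effect ourselves.
3. Exchange the BME-free wells thoroughly and dilute their drug in BME-free medium, because topping up leaves thiol behind. Check that vehicle wells remain healthy.
4. Apply RSL3 for 24 hours, halving from 2 µM to below 1 nM, since unprotected neurons may respond to low nanomolar doses.
5. Compute 100 × (treated − blank) / (vehicle − blank) within each medium, because baselines may differ.
6. Take the dose leaving 20% viability from the BME-free curve, and screen in that medium. A dose chosen with BME could be far too high and overwhelm useful compounds.
7. Include RSL3 plus 1 µM ferrostatin-1 on every plate to show that the death can be rescued as expected for ferroptosis.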